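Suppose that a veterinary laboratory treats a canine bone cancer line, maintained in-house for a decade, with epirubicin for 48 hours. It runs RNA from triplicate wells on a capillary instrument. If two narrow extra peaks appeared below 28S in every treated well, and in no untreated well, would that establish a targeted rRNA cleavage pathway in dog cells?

Every well comes from one stock with a long history, and whatever it has gathered along the way can masquerade as an experimental result. Thus some Bacillus strains seem by PCR to have taken up a plasmid, merely because their chromosome retains old vector DNA.

The corresponding stowaway here would be Mycoplasma. In doxorubicin-treated human ovarian cancer cells, it can change the normal diffuse breakdown into discrete bands, overstating specificity. For another drug and species this is only a suspicion, but it leaves the pathway unproven.

Sharp peaks call for a Mycoplasma PCR on the cultures used before any mechanism is proposed. If it is positive, repeat with clean or cured and retested cells. A shift to broad fragments would implicate infection, and only peaks that persist would merit a search for cleavage sites.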